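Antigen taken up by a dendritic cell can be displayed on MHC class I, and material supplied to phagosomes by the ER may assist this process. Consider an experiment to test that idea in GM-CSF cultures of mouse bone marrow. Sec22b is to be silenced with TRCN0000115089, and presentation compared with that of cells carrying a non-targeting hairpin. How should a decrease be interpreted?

Most investigators would first stain TAP and LAMP, find them normal, and blame ER delivery. Yet in these cells the hairpin also leaves almost no peripheral staining for two storage endosome proteins, IRAP and syntaxin 6. Without IRAP, phagosomes mature early and cross-presentation suffers even though ER proteins arrive. IRAP's share in the knockdown phenotype is unsettled.

Therefore, co-stain each protein with Sec22b in both populations, acquire unsaturated confocal images under identical settings, and plot each against residual Sec22b in individual cells. Pronounced loss reveals the confound. Reserve the ER explanation for cases with separate supporting evidence.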